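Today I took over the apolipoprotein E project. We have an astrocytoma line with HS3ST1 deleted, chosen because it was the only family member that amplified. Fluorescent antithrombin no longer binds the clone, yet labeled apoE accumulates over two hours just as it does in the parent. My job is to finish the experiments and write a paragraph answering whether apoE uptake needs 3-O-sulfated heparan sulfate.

A quick "no" would rule out a modification these cells may still carry in quantity. That was my first draft, and I was wrong to write it. Antithrombin reports on a subset of 3-O-sulfated sites, and failing to amplify a transcript does not tell me what is on the chains. A clone like ours can lose one structure while keeping roughly three-quarters of the measured total. How often that happens, and what makes the remainder, are unsettled.

For now my sentence is: "ApoE uptake does not require HS3ST1-dependent, antithrombin-binding heparan sulfate; other 3-O-sulfated structures have not been tested." To say more, I need to do the following.

1. I will protease-digest around four million cells each of parent and clone, spike in a carbon-13 recovery standard, isolate the heparan sulfate by anion exchange, and desalt.
2. Carbon-13 standards spanning several 3-O-sulfated oligosaccharide motifs go in before heparin lyases I and II. Labeled disaccharide standards go in afterward.
3. I will derivatize with 2-aminoacridone and measure tetrasaccharides alongside disaccharides by LC-MS/MS. A disaccharide-only run would miss many of the sites I care about.
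4. I will calculate amount = (native area / standard area) × standard added, then compare the lines species by species and in total. Recovery and N-, 2-O- and 6-O-sulfation need checking too.

Whatever disappeared, I can call dispensable. I cannot say that of anything retained or beyond my standards.

For the wider question, heparinase treatment comes first, to learn whether this uptake uses heparan sulfate at all. Then I will compete binding and uptake with synthetic oligosaccharides matched except for a 3-O-sulfate. A difference would show a preference, possibly just for charge. I will skip antithrombin blocking, which has the same gap as the stain. If repeats reveal a decrease, active HS3ST1 should reverse it and a catalytically dead version should not.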